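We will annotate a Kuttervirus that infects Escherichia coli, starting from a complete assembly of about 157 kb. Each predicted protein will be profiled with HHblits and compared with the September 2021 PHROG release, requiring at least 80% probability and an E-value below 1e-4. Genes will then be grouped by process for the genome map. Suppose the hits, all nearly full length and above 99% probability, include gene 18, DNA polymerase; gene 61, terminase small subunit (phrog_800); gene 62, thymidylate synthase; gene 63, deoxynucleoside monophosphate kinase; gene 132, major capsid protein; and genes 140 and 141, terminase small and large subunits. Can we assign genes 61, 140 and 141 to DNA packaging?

All three hits clear the thresholds easily, and nearly full-length alignments make a chance match or a single shared domain unlikely. But those scores tell me that a protein belongs to a family. They don't tell me whether the family's label is right, and PHROG labels are propagated across clusters from annotations of uneven quality.

Genes 140 and 141 have support beyond their labels. They form an adjacent small and large subunit pair, close to the major capsid gene, where I would expect the packaging machinery. Gene 61 would be a second small subunit, about eighty genes away, with no large subunit reported beside it. A tailed phage normally needs only one. Could the assembly have duplicated a segment? That would not readily explain a copy with entirely different neighbours. Could it simply be a displaced terminase gene? Genomes of this kind do scatter related functions, so distance alone would not trouble me, but the role is already filled by a better candidate.

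Its neighbours suggest another reading. Genes 62 and 63 look like nucleotide metabolism, and as I recall, Kuttervirus and its relatives replace some of their thymine with hypermodified bases derived from hydroxymethyluracil. Thymidylate synthase homologues and nucleotide kinases supply the precursors for that chemistry. Gene 61 could therefore be a DNA modification enzyme in a mislabelled family, which would produce exactly this excellent score. That is an inference from context, and I can't establish the true function of phrog_800 from these hits.

I would assign genes 140 and 141 to DNA packaging, but putting gene 61 there carries a substantial risk of copying a database error onto the map. I would leave it as unknown function, with the conflicting hit noted, and search it against Pfam and PDB profiles before giving it any process.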